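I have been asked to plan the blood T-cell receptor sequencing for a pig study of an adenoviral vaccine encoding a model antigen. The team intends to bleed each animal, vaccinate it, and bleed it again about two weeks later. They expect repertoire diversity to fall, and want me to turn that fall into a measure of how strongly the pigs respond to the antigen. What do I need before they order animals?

My first question is whether diversity would fall without the antigen. In mice given an intramuscular lentiviral vaccine it does: the first dose of empty vector cuts blood diversity about tenfold, much as the vaccine does. I cannot carry that number over to pigs or adenovirus, but it gives me good reason to check.

I need a few pigs each on vaccine, empty vector and buffer, with the two vector preparations matched for production, dose, route and schedule. I will sample at baseline and around day twelve, equalise RNA input and read depth, and compute D = exp(−Σ p ln p) from clonotype frequencies p. Each pig then contributes one log10(D_after/D_before).

A fall confined to vaccinated pigs would support an antigen effect, while one in buffer pigs would point to handling or library preparation. Should empty vector lower diversity too, I will compare the summed share of clonotypes above 1% and individual β-chain V and J segments against that group.

I am requesting all three groups before we agree on an endpoint.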